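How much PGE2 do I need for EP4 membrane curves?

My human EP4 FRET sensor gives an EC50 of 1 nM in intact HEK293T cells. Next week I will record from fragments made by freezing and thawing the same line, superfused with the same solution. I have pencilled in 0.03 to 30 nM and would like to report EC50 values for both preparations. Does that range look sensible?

Best answer: Move it up to 0.3, 1, 3, 10, 30, 100, 300 and 1,000 nM. EP4 can bind much more weakly once the cell is broken, so your working guess for the fragments should be 10 to 30 nM. Using a direct sensor and the same solution does not protect you, because what changes is the receptor's affinity.

If the EC50 rises 30-fold, your proposed top dose produces only a half-maximal response, leaving the fit with no plateau. The higher series gets to about 97% and still works if nothing moves.

With a spare sample, you can locate the curve first. Give 10 nM, follow with a saturating dose, and call the ratio of the responses f. Assuming a Hill slope of one, EC50 = 10 nM × (1 − f)/f. A ratio of 0.91 means no change, 0.50 means tenfold and 0.25 means 30-fold.

Not every lab sees the same loss, so check it against intact cells on the same day. Normalize each preparation only after you have seen it saturate.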